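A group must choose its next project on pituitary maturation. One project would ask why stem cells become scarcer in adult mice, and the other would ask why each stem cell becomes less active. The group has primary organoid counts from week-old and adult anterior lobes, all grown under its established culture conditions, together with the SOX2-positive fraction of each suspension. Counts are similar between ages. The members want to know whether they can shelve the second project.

The decision depends on what produces a count. For age a and medium m, write the expected number of organoids as

O(a,m) = N × f(a) × p(a,m),

where N is cells seeded, f is the SOX2-positive fraction, and p is the chance that such a cell forms an organoid. With equal seeding,

pup count ÷ adult count = [f(pup) ÷ f(adult)] × [p(pup,m) ÷ p(adult,m)].

A shared medium cancels only if it affects both ages proportionally. Factor-rich adult medium selectively lowers neonatal p, hiding the very difference that the second project concerns. Dividing by f cannot repair this, so new cultures are needed.

First, relieve the suppression. Keep RSPO1, EGF, SB202190 and cholera toxin at established doses in supplemented serum-free DMEM/F12. Withhold FGF2, FGF8, FGF10, SHH, IGF-1, noggin, A83-01 and nicotinamide.

Second, make the medium effect measurable. Plate each of at least three independent preparations per age in both reduced and complete medium, with N = 10,000 per Matrigel dome. Feed identically and count at one time point before passage. Fit age, medium and their interaction, allowing for shared preparations.

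Third, inspect the denominator. Adult yield must hold up as neonatal yield rises, or the ratio will overstate the advantage.

Fourth, measure f in every new suspension and report both O/N and O/(N × f). Confirm that the counted structures contain SOX2 and lack pituitary hormones.

Decide using O/(N × f) in reduced medium. A neonatal advantage on the order of tenfold is plausible and would justify keeping the second project, though its size is uncertain and depends on medium.

Support for the formulation is thin. Should the expected pattern fail, score single-factor omissions against complete medium, noting rises and falls. Combine the factors whose absence hurts, and test the mixture in both ages to catch redundancy.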